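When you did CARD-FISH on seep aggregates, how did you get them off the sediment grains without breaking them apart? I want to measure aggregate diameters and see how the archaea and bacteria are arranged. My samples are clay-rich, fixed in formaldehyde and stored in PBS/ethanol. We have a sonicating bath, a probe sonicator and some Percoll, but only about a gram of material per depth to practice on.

I haven't done bench work myself, but I'd use the bath and Percoll, since the probe can break aggregates.

- Dilute about 50 mg in 1 mL PBS with 10 mM sodium pyrophosphate to loosen the clay, and soak for 20 minutes.
- Split it and try 0, 15, 30 and 60 seconds in an ice-cold bath. Check with DAPI and choose the shortest treatment that frees aggregates without shrinking them.
- Separate on Percoll using wide-bore tips, checking the pellet for clay-coated aggregates.
- Collect on 3 µm polycarbonate under gentle vacuum, and embed in 0.1 to 0.2% low-melting agarose before permeabilizing.

If losses are high, filter diluted, unsonicated slurry directly. Take confocal stacks with a coverslip spacer, because squashing inflates diameters.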